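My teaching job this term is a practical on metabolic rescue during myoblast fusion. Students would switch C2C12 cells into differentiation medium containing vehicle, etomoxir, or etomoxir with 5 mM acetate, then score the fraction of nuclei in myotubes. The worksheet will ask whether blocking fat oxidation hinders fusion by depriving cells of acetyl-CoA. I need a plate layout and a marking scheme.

Even pH-adjusted, 5 mM acetate suppresses mouse airway differentiation markers. That might reflect feedback on fat oxidation or unrelated stress. Results vary by lab and tissue, so before any metabolite work I will pilot acetate alone against pH- and sodium-matched vehicle in three myoblast cultures, trying less if fusion drops.

Another bench can test whether blocking cytosolic acetyl-CoA production, which can reduce airway ciliation, impairs fusion. A negative needs confirmed depletion and a try with knockdown or BMS-303141.

Every plate gets acetate-only wells, and where those fuse poorly, calling a failed rescue inconclusive earns full marks.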